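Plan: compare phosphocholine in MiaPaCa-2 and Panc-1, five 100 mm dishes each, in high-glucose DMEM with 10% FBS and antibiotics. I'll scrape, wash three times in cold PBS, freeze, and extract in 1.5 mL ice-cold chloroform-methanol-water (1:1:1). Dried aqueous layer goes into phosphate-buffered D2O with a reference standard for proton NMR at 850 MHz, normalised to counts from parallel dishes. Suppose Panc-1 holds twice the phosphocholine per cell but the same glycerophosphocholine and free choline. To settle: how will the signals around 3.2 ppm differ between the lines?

The region around 3.2 ppm contains three singlets, each from nine equivalent trimethylammonium protons: free choline near 3.20 ppm, phosphocholine near 3.22 ppm and glycerophosphocholine near 3.23 ppm. At 850 MHz, a gap of 0.01 ppm is 8.5 Hz, compared with typical extract linewidths of 1 to 2 Hz, so they can be measured separately. Choline-containing lipids go mainly into the chloroform layer.

Medium carryover deserves consideration because high-glucose DMEM contains 25 mM glucose, which has a multiplet near 3.24 ppm, along with roughly 30 µM choline. As a rough estimate, 50 µL of trapped medium would hold 1,250 nmol of glucose and 1.5 nmol of choline. Three washes, each diluting it only twentyfold, would leave about 0.2 nmol of glucose and negligible choline. A dish of these cells probably contains several to tens of nanomoles of phosphocholine, with nine protons contributing against one for that glucose signal. Carryover would have to be hundreds of times greater to compete, and it would then reveal itself through the glucose doublet at 5.23 ppm.

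Scraping before washing can also rupture some cells and release metabolites. Equal fractional losses would leave the ratio intact, and erasing the difference would require Panc-1 to retain only half as large a fraction as MiaPaCa-2. That is unlikely with quick, matched, cold handling, and it would depress the other soluble metabolites too.

After scaling to the reference standard and cell count, the phosphocholine singlet near 3.22 ppm should have about twice the area in Panc-1, while the glycerophosphocholine and free choline singlets should be about equal between lines. The peak positions will not change. The ratio of phosphocholine to glycerophosphocholine will double, and the summed choline signal will rise by less than twofold, for example 1.6-fold if phosphocholine makes up 60% of it in MiaPaCa-2.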